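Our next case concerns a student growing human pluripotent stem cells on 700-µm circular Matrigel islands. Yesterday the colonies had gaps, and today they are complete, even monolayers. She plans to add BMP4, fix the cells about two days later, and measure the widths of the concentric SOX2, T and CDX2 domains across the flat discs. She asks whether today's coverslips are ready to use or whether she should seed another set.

She should use today's coverslips and add BMP4 as planned. Confluent colonies are the normal starting material for this assay.

Full islands are a problem when you apply SB431542 and CHIR99021 for caudal neural induction and need the tissue to form a protrusion. In that setting, you start when islands are at least about half covered but still show matrix, because full ones mostly become domes, usually with a convincing SOX2 center and T edge.

This student, however, is using BMP4 to pattern a flat disc. Her result is the radial position of each cell fate, and no protrusion has to form. The observation about density in the neural protocol gives her no reason to discard these cultures. Starting with patchy colonies could make her rings less regular.

She can therefore treat, fix and stain in the ordinary way. She should select intact circular colonies, normalize each marker to a nuclear stain, plot intensity against distance from the center, and read the domain widths from those profiles. Here the staining measures exactly what she wants to know.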